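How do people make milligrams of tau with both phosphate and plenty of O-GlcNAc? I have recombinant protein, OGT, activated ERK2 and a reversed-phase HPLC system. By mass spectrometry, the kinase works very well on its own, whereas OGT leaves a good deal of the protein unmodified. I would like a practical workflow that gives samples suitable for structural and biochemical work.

Glycosylate first, enrich on C8, recycle the poorly modified fractions, and phosphorylate last.

It is tempting to lead with ERK2, since heavily phosphorylated tau takes up roughly 40% more sugar. Unfortunately, the column then stops sorting molecules by sugar content, probably because the phosphoforms elute over a range that swamps the sugar's effect. ERK2, meanwhile, adds about as many phosphates whether or not GlcNAc is present.

Give OGT three days at 31°C, heat to 75°C for 15 minutes, and load the cleared supernatant. Elute with a 25-minute gradient of 20–40% acetonitrile in 0.1% TFA, taking small fractions. Each 203 Da above unmodified tau represents one GlcNAc on average. Check that this count changes across the peak, and keep the best fractions. Dry and desalt the rest for another round. Finally, incubate the desalted pools at 100 µM with ERK2 and Mg-ATP for five hours at 37°C.

Start with about three times the protein you need. The net advantage over the reverse order is not well quantified, so compare small batches if that margin matters. Full occupancy at one site requires ligation.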